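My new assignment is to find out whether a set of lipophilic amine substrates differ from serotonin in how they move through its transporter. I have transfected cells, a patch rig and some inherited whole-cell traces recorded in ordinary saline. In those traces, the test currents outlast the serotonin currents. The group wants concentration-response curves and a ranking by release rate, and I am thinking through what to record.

What would a ranking of those tails actually measure? It might just measure how much amine each cell soaked up. The uncharged form crosses the membrane, suppresses transport from within, and drifts back out to drive fresh cycles during the wash.

Two decisions matter most. The whole dataset belongs at external pH 5.5, which shrinks the uncharged fraction roughly 80-fold, whereas pH 6.5 manages only eightfold. Also, decay must be measured in saturating blocker, since back-diffusion can slow a buffer wash even at 5.5.

For the outside, I need (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. For the inside, I need 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES at pH 7.2.

Serotonin goes first, to establish that its Km remains close to 1 µM. The curves follow, using five-second exposures at −60 mV, scaled to the same cell's response to 10 µM serotonin and fitted with I = Imax·C/(Km + C). A bell shape warns me of continued loading.

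For rates, I take each substrate, serotonin too, at five to ten times Km and replace it within 100 ms with 100 µM cocaine at pH 5.5. I fit one exponential, then repeat at ten times the concentration to expose lingering permeation.

There may be no ranking left. If everything decays near 3 s⁻¹, the potassium-dependent return sets the pace and I have only a lower bound on release. Only a compound that stays slow is a candidate for slow release or a sluggish conformational step. Neither high affinity nor slow peak recovery with a sodium-rich, potassium-free pipette could rescue the ranking, as neither measures forward cycling. My report must give the ions alongside each rate.

The evidence is narrow and laboratories disagree, so I should alternate cocaine and buffer washes to see whether this holds here.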